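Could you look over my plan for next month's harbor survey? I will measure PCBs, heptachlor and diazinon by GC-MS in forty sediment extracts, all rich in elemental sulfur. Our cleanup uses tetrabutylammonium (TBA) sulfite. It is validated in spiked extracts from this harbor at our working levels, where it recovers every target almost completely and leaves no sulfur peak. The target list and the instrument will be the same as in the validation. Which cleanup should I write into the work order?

Write in TBA sulfite. The choice deserves another look when a lab has rejected copper solely because EPA Method 3660B warns about copper powder and pesticides. In clean solvent, coarse, acid-activated, rinsed granules leave roughly 80–90% of heptachlor and diazinon, and they leave fewer semivolatiles poorly recovered than TBA sulfite does. But that gain lies among the poorly recovered compounds, and you have none. Your method already preserves every target and removes the sulfur in your own matrix. Run the survey with your validated cleanup and your usual quality controls.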